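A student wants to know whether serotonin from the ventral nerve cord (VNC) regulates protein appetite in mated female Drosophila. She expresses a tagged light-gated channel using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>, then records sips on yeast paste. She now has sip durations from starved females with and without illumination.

**Why can't a change be assigned to the VNC?**

This genotype can also label lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. The SEL cells appear sugar-responsive, judging only by position, and their contribution to her yeast assay is unknown.

**What should she check?**

She should co-stain several experimental females for the tag and serotonin, counting cells in both clusters.

**What may she conclude?**

Unless staining excludes them, any effect belongs to SEL, PLP and VNC cells together. Crediting the VNC requires the effect to persist with brain expression verifiably absent.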